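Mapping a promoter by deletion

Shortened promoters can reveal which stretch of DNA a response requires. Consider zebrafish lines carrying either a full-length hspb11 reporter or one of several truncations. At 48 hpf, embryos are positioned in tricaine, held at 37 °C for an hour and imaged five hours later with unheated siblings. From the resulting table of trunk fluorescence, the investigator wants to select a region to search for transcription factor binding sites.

These measurements cannot locate the region, because tricaine during heating can abolish even the full-length reporter's response. Mild warmth appears to induce it through muscle activity, which anesthesia suppresses. Repeat the heating with freely moving embryos, and immobilize them only for imaging 4–5 hours later. For each construct, divide mean heated by mean unheated fluorescence, keeping a separate tricaine pair to check dependence on activity. Interpret a deletion's loss of response only once the full-length reporter clearly responds, and remember that the region may sense activity rather than temperature.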